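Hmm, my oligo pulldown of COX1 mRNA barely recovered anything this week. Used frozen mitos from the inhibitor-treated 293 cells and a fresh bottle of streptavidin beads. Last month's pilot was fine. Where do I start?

Start by measuring COX1 RNA in the input, beside pilot input if you have any. My first bet is the starting material. Run RT-qPCR on the unbound fraction and eluate too, with DNase treatment and no-RT controls so mtDNA cannot mask a loss.

1. The treatment may have depleted the transcript. This is likeliest with a transcription inhibitor such as IMT1B. A translation inhibitor such as thiamphenicol can also lower COX1 mRNA, but results with these drugs differ between labs, and it may rise or stay unchanged. Check treated versus untreated whole cells, where low COX1 RNA confirms depletion. If so, shorten the treatment or scale up.
2. The RNA may have degraded on thawing, as damaged membranes let RNases in. Suspect this if whole cells are fine but the input is low. Thaw directly into cold lysis buffer with RNase inhibitor, and snap-freeze single-use aliquots in future.
3. The beads may not be capturing, which leaves COX1 in the unbound fraction. Check that they match the old product and capacity, wash out the storage buffer, and confirm that they deplete your biotinylated oligo from solution. Many beads aren't supplied RNase-free, so follow the maker's washes for RNA work, especially if good input vanishes from both fractions.

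If you saved no fractions, split fresh untreated mitos and your frozen ones between old and new beads, keeping 5% of each input. Should all four fail, use a fresh oligo aliquot, remake the buffers and check the hybridisation and elution temperatures.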